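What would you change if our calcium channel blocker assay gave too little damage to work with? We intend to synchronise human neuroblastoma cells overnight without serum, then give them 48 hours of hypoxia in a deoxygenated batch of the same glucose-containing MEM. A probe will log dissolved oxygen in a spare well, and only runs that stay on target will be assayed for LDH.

A leaking chamber is the usual suspect, but your oxygen log will exclude that.

I would turn to the step that quiets the cells before challenging them. Anything that lowers energy use makes an energy shortage easier to bear. Your synchronisation removes the serum that drives protein synthesis, and glycolysis can probably cover the smaller ATP bill that remains. Starved neuroblastoma cells can be largely unharmed even at 72 hours, so a useful blocker might show no benefit.

Drop the synchronisation and keep 10% fetal calf serum both before and during hypoxia. Don't assume that 1% or 2% will do. Equilibrate the complete medium under 95% N₂/5% CO₂ for about 15 hours, and correct for its LDH with cell-free blanks.

Not every lab finds that starvation protects, and the evidence comes from one line. Confirm it in yours by running both media, hypoxic and normoxic, for 24, 48 and 72 hours.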